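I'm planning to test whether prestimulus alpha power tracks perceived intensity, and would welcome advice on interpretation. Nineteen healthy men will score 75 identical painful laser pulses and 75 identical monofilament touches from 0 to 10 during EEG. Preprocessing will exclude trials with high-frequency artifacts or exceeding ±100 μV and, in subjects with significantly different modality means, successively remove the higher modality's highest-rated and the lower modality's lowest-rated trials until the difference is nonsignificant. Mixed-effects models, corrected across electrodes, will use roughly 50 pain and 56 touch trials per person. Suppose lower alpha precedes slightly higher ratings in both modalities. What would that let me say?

Retained trials differ from the full set partly by rating, so trimming could misrepresent what participants felt. Roughly a third of pain trials and a quarter of touch trials are lost, but artifact rejection need not favor either end of the scale, and trimming affects only participants with unequal means. Shifts of a few tenths of a point are a reasonable rough expectation. These would not cancel in a comparison of modality means, but the question concerns slopes within each person and modality. Removing one tail usually weakens such slopes. Creating a negative slope in both would require exclusions to depend jointly on alpha and rating, which the trimming rule does not.

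High-alpha trials may also come later in the session, when habituation has lowered ratings. Shared drift could contribute to a small effect, although it would not explain fluctuations between neighboring trials. Including trial number in the model separates the two.

The result would support saying that, in healthy men receiving physically identical stimuli, lower prestimulus alpha predicts slightly higher reported intensity for both pain and touch. That fits a general influence of attention or excitability, without establishing causation or an identical mechanism. Trimming is unlikely to explain it, and refitting with all artifact-free trials should give the same direction.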